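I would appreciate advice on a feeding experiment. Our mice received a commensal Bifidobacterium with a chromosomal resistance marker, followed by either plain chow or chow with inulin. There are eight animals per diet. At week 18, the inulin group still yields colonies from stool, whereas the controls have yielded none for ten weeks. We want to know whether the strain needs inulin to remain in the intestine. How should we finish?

Stool counts measure the bacteria leaving an animal, and a population can remain inside through months of negative cultures. Your controls may therefore still be colonized, which would make inulin look more essential than it is.

1. Keep both groups until the same endpoint, and collect stool just before necropsy.
2. From every mouse, take the contents of the proximal small intestine, ileum, cecum and colon, using clean tools for each.
3. Weigh, homogenize and dilute the samples, then culture them anaerobically on your usual selective agar.
4. Calculate CFU/g as colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Entering one colony gives that sample's detection limit.
5. Compare diets within each region, giving both loads and the proportion of carriers.

Where stool is negative but a segment is positive, verify the colonies and report carriage without detectable shedding. Where everything is blank, say the strain was undetected at those sites and limits. The support for hidden carriage comes from one enterobacterial background, so your paired samples must establish whether it occurs with Bifidobacterium.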